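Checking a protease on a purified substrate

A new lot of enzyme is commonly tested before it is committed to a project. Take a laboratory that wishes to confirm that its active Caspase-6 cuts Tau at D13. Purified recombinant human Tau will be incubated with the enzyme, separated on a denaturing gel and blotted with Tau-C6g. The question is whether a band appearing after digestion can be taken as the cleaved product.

Tau-C6g calls for caution when the sample is brain. It stains paraffin sections from wild-type mice, whose Tau is understood to lack the epitope, so tissue staining counts as cleavage only with blank epitope-free tissue and successful preadsorption. Nor has blotting been validated for brain lysate, where a missing band leaves the question open.

The substrate here, however, is purified recombinant Tau. The antibody does detect this protein on a denaturing blot after Caspase-6 digestion, and the reaction contains no tissue. The standard procedure and the standard interpretation both apply.

1. Combine 189 ng of recombinant human Tau with 330 ng of active Caspase-6 in the reaction buffer recommended for the enzyme. Prepare a second tube with the same amount of Tau and no enzyme.
2. Incubate both tubes at 37 °C for 1 or 4 hours.
3. Stop the reactions by adding SDS sample buffer and heating.
4. Load the samples in neighboring lanes beside molecular weight markers. Separate them by SDS-PAGE and transfer the proteins to a membrane.
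5. Block the membrane, incubate it with Tau-C6g at the dilution recommended for blotting, and wash. Apply the matching secondary antibody, wash again and image both lanes in one exposure.
6. Reprobe with an antibody against the central region of Tau to confirm that both lanes received substrate.

Read the blot by comparing the two lanes. The product need not run just beneath full-length Tau, because Caspase-6 also cuts the protein at other sites. The informative feature is a Tau-C6g signal that depends on digestion.

When a band appears in the digest and is absent from the untreated lane, record cleavage at D13 and put the new lot into use.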